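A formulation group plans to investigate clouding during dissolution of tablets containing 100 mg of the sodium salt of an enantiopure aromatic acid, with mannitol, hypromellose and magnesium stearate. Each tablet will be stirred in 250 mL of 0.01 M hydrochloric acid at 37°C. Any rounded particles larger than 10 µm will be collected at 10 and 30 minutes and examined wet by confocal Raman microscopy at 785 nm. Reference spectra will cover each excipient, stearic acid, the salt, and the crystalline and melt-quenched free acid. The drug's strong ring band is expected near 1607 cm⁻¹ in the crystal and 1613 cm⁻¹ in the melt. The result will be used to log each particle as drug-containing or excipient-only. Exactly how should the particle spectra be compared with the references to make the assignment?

We only need to know whether drug is present, and the chemistry makes that easy. Mannitol, hypromellose, magnesium stearate and stearic acid have no aromatic ring, so none should give a strong, sharp band near 1610 cm⁻¹.

Could we miss drug because it matches neither free acid reference? Acidifying the salt might produce droplets containing water and polymer, whose band need not sit at either 1607 or 1613 cm⁻¹. They might also crystallize after collection. That would complicate naming the phase, but the ring band survives either way, so we should accept a window of positions. Taking the best whole-spectrum match would be less safe, since a stearic acid particle carrying some drug could still match stearic acid best.

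Could we see drug where there is none? Water's bend near 1640 cm⁻¹ is broad and weak, and stearate's carboxylate bands are weak and lie lower. Dissolved drug cannot exceed 100 mg in 250 mL, or 0.4 mg/mL, which is too dilute to give an appreciable ordinary Raman signal from the surrounding liquid.

So we should baseline-correct each spectrum from the particle's interior and look for a narrow band between about 1600 and 1620 cm⁻¹, exceeding three times the noise. We log the particle as drug-containing when that band appears with a second band shared by the drug references and clear of excipient peaks, whatever else is present. We log it as excipient-only when drug bands are undetectable and the excipient references, alone or combined, explain a clear spectrum. Anything meeting neither rule stays unassigned.

We can expect most rounded particles to contain drug, probably as separated free acid. That prediction is tentative, but we can be highly confident in this ordinary marker-band comparison for the log.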